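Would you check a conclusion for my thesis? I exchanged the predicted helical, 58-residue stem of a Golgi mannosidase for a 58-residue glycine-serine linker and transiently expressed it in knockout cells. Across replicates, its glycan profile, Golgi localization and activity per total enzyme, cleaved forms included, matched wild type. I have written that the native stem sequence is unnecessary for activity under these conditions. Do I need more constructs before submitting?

You can submit that conclusion with the construct you have. Additional lengths matter when a flexible replacement for a helix loses activity, because the same residue count can give too much reach, and the loss may be wrongly blamed on sequence. Your replacement matched wild type, so there is no loss to explain. One full rescue is sufficient, and failure at another length would not overturn it. Present the replicates beside wild type, state that expression was transient, and keep the claim to activity, since you have not tested stability or assembly.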